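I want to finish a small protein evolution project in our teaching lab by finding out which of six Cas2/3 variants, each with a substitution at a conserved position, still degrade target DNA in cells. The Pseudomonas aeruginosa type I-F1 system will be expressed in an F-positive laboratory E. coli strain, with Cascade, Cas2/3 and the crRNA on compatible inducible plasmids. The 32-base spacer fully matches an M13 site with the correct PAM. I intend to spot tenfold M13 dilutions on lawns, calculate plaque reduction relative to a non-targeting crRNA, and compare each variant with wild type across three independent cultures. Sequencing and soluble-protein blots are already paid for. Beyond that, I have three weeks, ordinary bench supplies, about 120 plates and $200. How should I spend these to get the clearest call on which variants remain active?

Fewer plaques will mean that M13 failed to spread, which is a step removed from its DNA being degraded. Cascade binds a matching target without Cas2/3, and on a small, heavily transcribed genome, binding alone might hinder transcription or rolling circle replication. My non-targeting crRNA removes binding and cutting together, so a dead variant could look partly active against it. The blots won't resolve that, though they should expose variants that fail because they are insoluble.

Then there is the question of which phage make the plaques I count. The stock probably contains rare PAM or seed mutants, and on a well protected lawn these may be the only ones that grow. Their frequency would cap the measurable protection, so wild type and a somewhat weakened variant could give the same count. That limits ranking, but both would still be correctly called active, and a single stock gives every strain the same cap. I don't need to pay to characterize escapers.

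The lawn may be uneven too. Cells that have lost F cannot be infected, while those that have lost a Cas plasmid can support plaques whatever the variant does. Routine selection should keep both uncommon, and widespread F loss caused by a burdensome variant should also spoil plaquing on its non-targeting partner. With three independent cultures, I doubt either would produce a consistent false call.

That leaves binding, and I need to ask what happens if it accounts for all the protection. A strain lacking Cas2/3 would expose the problem, but every variant would match wild type and I would finish with no calls. I would rather spend the plates on a target more likely to survive being bound. A multicopy plasmid should be harder to eliminate without cutting, provided the site lies clear of its origin and marker.

In week one I'll buy oligos carrying the protospacer and PAM and clone them into a compatible vector. In week two I'll transform that plasmid and its non-target parent into the six variants, wild type and a strain with only Cascade and crRNA, inducing and selecting for every plasmid. Spotting dilutions from three independent cultures takes 48 plates, leaving enough for a repeat in week three.

My score will be non-target divided by target colonies per microgram. Cascade may raise that somewhat by itself, so wild type must clearly beat the Cascade-only strain, and I'll call a variant active only if it consistently does too.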